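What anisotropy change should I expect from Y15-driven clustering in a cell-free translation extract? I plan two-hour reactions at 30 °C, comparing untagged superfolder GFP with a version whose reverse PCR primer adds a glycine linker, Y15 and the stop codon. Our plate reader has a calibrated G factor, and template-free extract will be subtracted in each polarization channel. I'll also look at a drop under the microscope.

Extract autofluorescence is what people usually fear, and your channel-by-channel blanks cover it. What catches my eye is that the primer leaves the interacting sequence with nothing downstream. A benchmark obtained with a short motif in one setting needn't hold in another, since adjoining residues make up much of its environment.

In mammalian cells, working Y15 fusions roughly halve this GFP's anisotropy through energy transfer between neighbours. The fusion that terminates in Y15 assembles only weakly, however. That behaviour is unexplained and little explored, so I can't give a number for extract, but I suspect you would see a small drop and wrongly judge the extract unsuitable.

Two more templates should settle it. Make one encoding start, Y15, glycine linker, GFP, stop, and another encoding GFP, linker, Y15, HA, stop. Read them beside your planned pair at equal GFP concentration. Trust anisotropy over the microscope, because visible specks probably require additional contacts between cargo molecules, and a uniform drop can still contain clusters. If extract behaves like cells, both new fusions should fall well below your original, and I would adopt the N-terminal one.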